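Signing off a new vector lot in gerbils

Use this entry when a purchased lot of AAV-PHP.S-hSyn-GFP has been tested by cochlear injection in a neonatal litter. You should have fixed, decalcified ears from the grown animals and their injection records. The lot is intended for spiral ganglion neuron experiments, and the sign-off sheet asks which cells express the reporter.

The customary check trusts hSyn and uses thin mid-modiolar sections, which catch too few inner hair cells to demonstrate specificity.

1. Slice at about 220 µm, perpendicular to the modiolus, because this keeps hair cell rows with their neurons.
2. Stain GFP, calretinin and parvalbumin to identify expressing hair cells and neurons.
3. Enter the labelled fraction of both populations for every turn, because most inner hair cells can be positive despite the promoter.
4. Recheck whenever titre or capsid changes, since evidence beyond these conditions is thin.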